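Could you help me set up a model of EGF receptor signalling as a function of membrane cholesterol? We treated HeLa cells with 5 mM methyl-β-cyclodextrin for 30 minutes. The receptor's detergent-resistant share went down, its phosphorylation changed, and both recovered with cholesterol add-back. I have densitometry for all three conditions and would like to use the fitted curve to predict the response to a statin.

Hold off on fitting until you know which lipid belongs on the horizontal axis. That exposure can displace proteins and reduce phosphatidylcholine and sphingolipid shares while leaving bulk cholesterol apparently intact. Add-back might rescue by substitution, in which case your curve could mispredict the statin response.

First, repeat your three conditions with a time-matched recovery control, in three or more independent runs. Pellet postnuclear membranes without detergent at 100,000 × g for an hour.

Next, and most importantly, quantify all three lipid classes per milligram of protein, computing each loss as 1 − treated/vehicle. Experience elsewhere is inconsistent, and your cells may well lose mostly cholesterol, so check directly.

Use cholesterol as the provisional predictor only if it falls alone and add-back returns it and your readouts to baseline. Broader losses or overshoot would leave you with a cyclodextrin effect that cholesterol loading reverses.

Finally, test the statin itself, measuring lipids and flotation again. Model phosphorylation separately, since its changing alongside receptor displacement does not show that one causes the other.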